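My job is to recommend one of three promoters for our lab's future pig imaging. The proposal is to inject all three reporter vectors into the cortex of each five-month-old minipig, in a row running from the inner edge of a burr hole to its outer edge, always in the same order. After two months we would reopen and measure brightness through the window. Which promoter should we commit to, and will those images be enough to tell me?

The outermost promoter could lose just because of its position. In young minipigs, lateral sites end up under bone over this interval while medial ones remain visible, although limited observation leaves the frequency unknown. I will put all three toward the midline side, avoiding the sagittal sinus and surface vessels, and map each against those vessels. No margin is known to be safe, so I will relocate every site at reopening. If one is covered, I will extend the hole and resecure the window before measuring. I will rank only sites I have exposed.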